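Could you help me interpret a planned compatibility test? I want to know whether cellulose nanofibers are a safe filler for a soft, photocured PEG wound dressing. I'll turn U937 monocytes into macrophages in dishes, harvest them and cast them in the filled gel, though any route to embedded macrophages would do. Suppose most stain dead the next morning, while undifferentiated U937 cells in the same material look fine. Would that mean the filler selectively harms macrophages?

That result alone wouldn't implicate the filler. THP-1 macrophages differentiated on plastic can die after encapsulation in unfilled, photocured PEG that their monocytes tolerate. Findings vary by lab, and for U937 this is a risk to check.

With and without filler, cast about three gels of harvested macrophages and three of monocytes to differentiate in place. Start from the THP-1 dose, 200 nM PMA for 72 hours. Measure viability before casting and on days 1 and 3. If cells differentiated in unfilled gels survive and gain macrophage markers, judge the filler using that route.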